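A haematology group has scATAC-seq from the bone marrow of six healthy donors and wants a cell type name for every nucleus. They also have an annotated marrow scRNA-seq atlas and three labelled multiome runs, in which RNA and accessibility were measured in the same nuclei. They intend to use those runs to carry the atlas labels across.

**What is wrong with the usual input, peaks?** Most peaks go undetected in any one nucleus, making them noisy predictors.

**What should the group start with?** They should count fragments over each gene body plus 2 kb upstream, normalize multiome and query identically, and transfer labels through the multiome using these gene activity scores. Shared features are unnecessary here, but pooling appears to help more than losing distal enhancers hurts.

**Is improvement guaranteed?** No, evidence is limited. They should train on each run in turn and compare both inputs' errors on the others.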